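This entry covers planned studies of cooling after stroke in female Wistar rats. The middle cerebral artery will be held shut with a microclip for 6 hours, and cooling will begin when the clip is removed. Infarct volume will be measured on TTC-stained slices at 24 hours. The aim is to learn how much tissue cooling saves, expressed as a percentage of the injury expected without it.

1. Do not take permanent occlusion as the untreated maximum. In male spontaneously hypertensive rats with a snare, 6-hour release can give about 1.5 times that volume at 24 hours. Such an excess could conceal real protection.
2. Check for it here, because labs get different results and our strain, sex and clip also differ. Randomize to permanent occlusion with sham removal, removal at normal temperature, and removal with cooling.
3. Confirm reflow visually, since a vessel that stays shut cannot reveal an effect of reopening.
4. Match anesthesia and feeding, and measure glucose before removal. It rises when fasted rats eat between operations.
5. Measure blind 24 hours after clipping, summing (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Report swelling separately, and do not expect this correction to erase an excess.
6. Compare the two uncooled groups. A larger infarct after reopening needs an endpoint at 7 days or later before it counts as extra tissue loss.
7. Calculate protection as 100 × (1 − cooled volume / uncooled reopened volume), so that both terms include reopening, and report that figure.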